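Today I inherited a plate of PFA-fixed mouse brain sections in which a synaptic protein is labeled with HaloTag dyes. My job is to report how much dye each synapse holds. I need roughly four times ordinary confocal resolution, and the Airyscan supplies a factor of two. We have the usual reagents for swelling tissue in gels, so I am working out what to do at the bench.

Nothing will hold these dyes in the gel except the protein they label. If I digest or denature it, as standard protocols do, I may wash away part of my measurement. Since I only need twofold, I can leave the tissue unsoftened.

I'll anchor lightly, with an hour in 0.033 mg/ml acryloyl-X in PBS. Next comes half an hour of shaking on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO, and APS and TEMED at 2 mg/ml apiece. After an hour at 37°C, the trimmed gels get three hour-long baths of pure water.

My instinct is to restrain swelling with PBS, but that would just cost resolution. Intact brain in this mixture only about doubles anyway.

Some labs see cracking in water with other formulations, and the cause is unsettled, so one section goes first. I'll measure landmarks, look for distortion and compare background-corrected totals over the same region, remembering that eightfold dilution dims voxels without any loss.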